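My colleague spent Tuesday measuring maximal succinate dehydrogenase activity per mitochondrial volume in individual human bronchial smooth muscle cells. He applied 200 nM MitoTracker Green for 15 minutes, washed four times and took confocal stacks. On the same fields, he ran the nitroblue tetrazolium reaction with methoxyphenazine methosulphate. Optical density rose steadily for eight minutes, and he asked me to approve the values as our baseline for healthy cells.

These values are probably too low to serve as a baseline. Even this ordinary staining can reduce the enzyme's activity, and his washes, electron carrier and straight traces do not exclude that. The effect is not widely characterised, so he should measure its size against unlabelled sister dishes.

He should then repeat the experiment using matrix-targeted GFP, verify that labelled cells match unlabelled ones in activity, and divide each cell's blank-corrected rate by its own volume density. The old and new volumes must stay separate, as GFP reads higher than MitoTracker.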